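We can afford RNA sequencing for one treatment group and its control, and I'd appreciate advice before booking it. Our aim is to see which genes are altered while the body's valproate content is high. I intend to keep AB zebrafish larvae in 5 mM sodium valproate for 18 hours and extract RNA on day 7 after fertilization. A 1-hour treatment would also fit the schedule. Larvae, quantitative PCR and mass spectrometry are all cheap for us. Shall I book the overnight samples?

Run a pilot first. In 6–7-day-old AB fish, a 5 mM bath gives whole-body valproate of a few percent of that concentration at 1 hour, and about two-thirds of this is gone by hour 18. You would be sequencing at the lower level.

Check that locally, as the outcome isn't uniform across labs. For each duration, assay three equally washed pools of six larvae by mass spectrometry, and test a few expected response genes by PCR in siblings. Harvest everything at one age. Sequence the higher-level group if its genes respond, and otherwise sequence the responding group and report its measured level.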